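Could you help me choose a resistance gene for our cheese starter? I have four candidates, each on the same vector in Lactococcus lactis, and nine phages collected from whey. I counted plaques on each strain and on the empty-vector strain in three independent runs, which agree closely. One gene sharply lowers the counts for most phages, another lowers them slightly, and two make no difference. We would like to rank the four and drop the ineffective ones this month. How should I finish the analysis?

Before dropping any gene, measure phage multiplication in broth for all 36 pairs, especially the apparent negatives. A plaque can still form when each infected cell releases fewer progeny. In principle, a fivefold yield reduction could leave your counts unchanged yet compound to 125-fold over three cycles. Your three runs all share that blind spot, however well they agree.

1. Grow the candidates and the empty-vector control to equal exponential-phase density, with identical induction if needed. Check that expression does not slow growth, which could itself lower phage yield.
2. Add equal doses of 0.001 to 0.01 phage per cell. Put the same dose into cell-free medium to measure input.
3. Incubate under your usual growth conditions, starting with about three hours. Use a pilot time course for each phage to find a dose and time giving at least hundredfold amplification in the control. Sample before it plateaus, or inhibited phage may catch up.
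4. Remove the cells and titer everything on one permissive, defense-free strain, so that defense cannot act during counting.
5. Calculate R = final titer / input titer, then log protection = log10(R of control / R of candidate). Report the mean and uncertainty from at least three biological replicates.

With a well-amplified control, R near or below one means no net replication. An R above one but reproducibly below the control means partial defense. If the control barely amplifies, the run is uninformative. Rank genes within each phage, because cycle times differ, and remember that leftover input caps measurable protection.

Set these values beside your plaque data, reserving "no defense detected" for pairs negative in both. Broth can give stronger, more reproducible effects, but the evidence comes from one abortive-infection family in enteric bacteria, so let your paired results show whether that holds in Lactococcus. The large plating reductions from your first gene already demonstrate protection.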